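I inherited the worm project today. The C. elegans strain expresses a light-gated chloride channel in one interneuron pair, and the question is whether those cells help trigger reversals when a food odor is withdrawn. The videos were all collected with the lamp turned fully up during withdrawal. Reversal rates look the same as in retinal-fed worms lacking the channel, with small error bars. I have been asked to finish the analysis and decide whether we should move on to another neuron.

I can't drop these cells on the strength of one lamp setting. Inhibition can alter behavior under weak light yet show nothing under strong light, so filming more worms at maximum would only sharpen the same limited answer. The evidence for this is slim and comes from flies, which means I have to check it here.

I'll use 1, 5, 20 and 100 percent output, measure irradiance at the agar, and keep timing fixed to odor withdrawal. Every level needs its own channel-free worms, since light alone can change their movement. I'll track crawling speed as well.

For each level, I'll subtract the control reversal rate from the experimental rate and attach a confidence interval, correcting for multiple comparisons. The genotype-by-intensity interaction will test whether the effect varies. If only the dimmest setting works, I'll go lower, and I'll repeat any hit on fresh plates.

Calling the pair unnecessary would take negligible effects throughout, plus confirmation of inhibition. Today's entry is simply that nothing was detected at full output.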